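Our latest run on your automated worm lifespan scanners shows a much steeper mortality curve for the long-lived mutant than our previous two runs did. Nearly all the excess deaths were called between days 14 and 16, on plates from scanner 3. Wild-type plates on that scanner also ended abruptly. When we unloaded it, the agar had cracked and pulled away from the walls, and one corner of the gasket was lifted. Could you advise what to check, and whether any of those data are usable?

The plates on scanner 3 almost certainly dried out, most likely because of the lifted gasket. Drying kills or immobilizes worms, and shrinking agar can confuse death calling, so the steep curve should not be read as a mutant phenotype.

I would check the following, in order:

1. Map the cracked plates and death times by position. Earlier failure near the lifted corner implicates the seal. Clean and reseat the gasket, replacing it if it is warped or stiff, and make sure the plates sit level.
2. Review the images from several days before day 14, noting when each plate first shows shrinkage or groups of worms shifting together.
3. Check the temperature and fans, especially if drying was uniform. Compare scanner 3 with a good unit using a logger at plate level during scanning, since heat speeds both drying and death.
4. Check the pouring records. Thin or overdried plates fail sooner, so match the volume and drying time of your successful runs.

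Data from the other scanners should be usable if their agar is intact and their wild-type curves match earlier runs. I would exclude all of scanner 3, both genotypes, from the main analysis and report why. As a secondary analysis, you can censor every worm still alive on that scanner at one cutoff, a couple of days before the first visible shrinkage. Keep earlier deaths, and do not just delete those on days 14 to 16, which would bias survival upward. These censored data will say little about the mutant's late-life mortality, so repeat the run if most of its plates were there.

Before reloading worms, run weighed blank plates on scanner 3 and a good unit for about three weeks, or the length of your assay. An interim weighing after a few days should reveal a large leak. If scanner 3 still loses more water, keep it out of service and send us the images and temperature logs. In future runs, spread each genotype across all scanners and positions.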